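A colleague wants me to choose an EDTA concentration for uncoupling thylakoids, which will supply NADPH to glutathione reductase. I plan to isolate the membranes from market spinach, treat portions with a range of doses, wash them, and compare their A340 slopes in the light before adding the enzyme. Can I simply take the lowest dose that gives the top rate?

With Synechocystis I would hesitate. Its stripped membranes run short of phycobilisomes, and at 50 µmol photons m⁻² s⁻¹ adding them back after 10 mM EDTA roughly doubles NADPH output.

Spinach, though, has no phycobilisomes to lose. Its antennae are chlorophyll-binding proteins embedded in the membrane, so that add-back has no place here.

I will keep chlorophyll, illumination, ferredoxin and NADP⁺ equal across the series, include a portion without EDTA, and compare initial slopes. Then I will take the lowest dose that reaches the highest rate, as planned.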